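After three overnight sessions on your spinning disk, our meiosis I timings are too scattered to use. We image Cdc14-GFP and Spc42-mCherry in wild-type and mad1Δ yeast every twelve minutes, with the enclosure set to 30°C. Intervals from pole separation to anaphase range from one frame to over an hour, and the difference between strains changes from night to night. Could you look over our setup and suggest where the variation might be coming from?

My first suspect is the twelve-minute interval. Metaphase I lasts roughly half an hour, and each measurement can be off by nearly a frame, enough to blur a modest mad1Δ effect. That won't explain hour-long intervals, though, so I'd check the following in order, starting with your existing movies and metadata.

1. Scoring may be inconsistent. Poles separating along z are noticed late, producing one-frame intervals. Cover the whole cell in 0.7 to 1 µm steps and inspect the stacks. Also, mad1Δ can release Cdc14 before anaphase I, so see whether your shortest intervals are mostly mutant cells scored by release. Rescore both strains by the onset of sustained spindle elongation, and validate that against bulk Rec8-GFP loss in companion strains.
2. Sample temperature may differ from the enclosure setting, which would shift whole nights. Warm everything for two hours and put a probe in a filled well.
3. Light or poor aeration may be slowing cells. If intervals lengthen overnight, compare ascus formation inside and outside the imaged fields. Poorer sporulation inside calls for less light, while poor sporulation everywhere suggests crowding, drying or a bad culture.
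4. Cultures may vary. Start from fresh, nonpetite colonies, standardize pregrowth, and use two mad1Δ isolates, since these can become aneuploid.

Next session, image both strains in adjacent wells every four minutes at a third of the exposure, keeping a flask control. Score at least 50 cells each, blind, and compare within nights. If scatter persists, send me a raw movie and its settings, and we can try lower doses side by side.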